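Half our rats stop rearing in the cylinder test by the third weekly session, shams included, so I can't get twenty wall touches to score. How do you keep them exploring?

With shams stopping too, this is almost certainly habituation, so the best fix is less exposure to the cylinder. I'd try these in order:

1. Test less often. Baseline, week one and endpoint are often enough. Skip acclimation to the cylinder, and remove each rat as soon as it reaches twenty touches.
2. Test early in the dark phase under dim red light, before other tasks or feeding.
3. Restore novelty with a different room or surroundings, changed for all groups alike.
4. When a rat stalls, switch the lights off briefly, slide the cylinder a little, or return it to its cage for a minute. An unfamiliar scent above the rim can help if it is centred. Use a fixed sequence of prompts and log them, avoiding loud noises, which cause freezing.

For this cohort, film for up to ten minutes and pool with a second attempt the next day if needed. You can accept a minimum of ten touches, applied equally across groups, but those scores will be noisier. Treat anything lower as missing. If the rats are also sluggish in their home cages, check weight and health.

If you need weekly data, add vibrissae-evoked forelimb placing or adjusting steps, since neither depends on exploration, and save the cylinder for the endpoint.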